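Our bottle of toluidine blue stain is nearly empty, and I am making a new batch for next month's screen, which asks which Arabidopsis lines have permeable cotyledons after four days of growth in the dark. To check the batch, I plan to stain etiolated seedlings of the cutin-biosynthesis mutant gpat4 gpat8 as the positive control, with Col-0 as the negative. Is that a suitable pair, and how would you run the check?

Yes, that pair is suitable. Seedling staining can mislead when it is used to infer the state of the barrier before germination, because a cutin mutant can leak as a seedling while its immature embryos stain about like wild type. Your screen, however, concerns four-day-old cotyledons. Etiolated gpat4 gpat8 seedlings take up dye at that stage, and when their leak begins has no bearing on their value as a control. You do not need to dissect anything.

1. Make the new batch with 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween-20. Check that the dye has dissolved completely.
2. Sow both genotypes on marked halves of the same plates, so that they share growth and staining conditions. Space the seeds well enough to see each pair of cotyledons. Prepare a spare plate for what remains of the old stain.
3. Stratify the seeds, give them six hours of light, and then keep them in darkness for four days, just as you will for the screen.
4. Flood the plates with the new stain for one minute, making sure that the cotyledons are submerged. Treat the spare plate with the old stain for the same time.
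5. Pour off the dye and rinse gently. Avoid pinching or scraping the seedlings, since wounds take up colour.
6. Examine the cotyledons under the same lighting. The mutant should be clearly bluer than Col-0, which should remain largely unstained.

If the mutant is pale with the new batch but blue with the old, remake the solution. If Col-0 stains strongly, check the concentrations, timing and handling. If the two genotypes separate clearly, label the bottle as passed and start the screen, including the same two controls in each run.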